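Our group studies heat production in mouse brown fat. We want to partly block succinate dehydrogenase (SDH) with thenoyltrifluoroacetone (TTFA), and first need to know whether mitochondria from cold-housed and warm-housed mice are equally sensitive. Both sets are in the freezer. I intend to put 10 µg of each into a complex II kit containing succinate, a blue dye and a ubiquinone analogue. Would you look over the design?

TTFA acts at the quinone site, so the kit's analogue can compete with it and understate its potency. Replace the kit with succinate:cytochrome c reductase and supply no quinone. Also abandon the fixed 10 µg. Cold housing may change SDH activity per milligram, which could itself shift the IC50, so load matching uninhibited activities.

Incubate thawed mitochondria in 25 mM phosphate, pH 7.4, containing 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Next preincubate with a wide TTFA series at uniform DMSO. Add 40 µM oxidized cytochrome c and measure its reduction at 550 nm. Deduct the rate with 10 mM malonate and fit the concentration that halves the vehicle rate.

Because this signal passes through complex III, run both groups again on 20 mM glycerol-3-phosphate, which feeds the native quinone pool without SDH. A far higher IC50 places the block at SDH, whereas a similar one means complex III may contribute.

These values apply to your assay conditions. Obtaining Ki would require a defined quinone titration.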